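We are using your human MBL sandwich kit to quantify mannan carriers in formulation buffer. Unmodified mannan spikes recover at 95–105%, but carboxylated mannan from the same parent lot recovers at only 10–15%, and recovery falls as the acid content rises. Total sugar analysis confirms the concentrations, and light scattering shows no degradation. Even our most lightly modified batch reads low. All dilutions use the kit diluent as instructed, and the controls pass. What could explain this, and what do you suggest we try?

Most likely, MBL recognizes the carboxylated mannan less well, and the diluent's calcium level may widen the gap. MBL needs multiple intact sugars, and a sandwich requires binding twice, so even light modification can sharply reduce signal. Carboxylated mannan can also need more calcium than unmodified mannan, although its carboxylates are far too dilute to deplete the buffer.

First, titrate both polymers at 5, 30 and 100 mM calcium chloride, keeping each level through capture, washes and detection, with matching blanks (avoid phosphate buffers). If recovery improves, use the lowest level where it plateaus for samples and standards. Expect only partial rescue.

Either way, we suggest calibrating each batch against itself, using your total sugar values and matching the formulation buffer content. Check dilution linearity and spike recovery to establish the usable range. If unmodified mannan spiked into a carboxylated sample is suppressed, that suggests competition for MBL.

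If sensitivity remains inadequate, use your total sugar assay or, with sugar excipients, SEC with refractive index detection.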